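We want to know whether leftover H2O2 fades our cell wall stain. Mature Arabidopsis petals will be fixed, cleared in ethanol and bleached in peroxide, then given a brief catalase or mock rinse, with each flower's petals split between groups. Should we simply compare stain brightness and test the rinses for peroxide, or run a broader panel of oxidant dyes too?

Variation between flowers is covered, since each supplies both groups.

You are crediting a scavenger's whole effect to its target, which can fail when a connected process responds and also affects the readout. In growing petals, days of peroxide scavenging with potassium iodide can raise the superoxide signal. Labs disagree about this, so such experiments need both species checked before peroxide loss gets the blame.

That concern requires living tissue able to readjust its oxidants, however, and yours will be dead before the scavenger arrives. Take the simple comparison. Confirm that catalase removes the peroxide, stain both groups together, and image at identical settings. Better staining after catalase would support leftover peroxide as the cause of fading.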